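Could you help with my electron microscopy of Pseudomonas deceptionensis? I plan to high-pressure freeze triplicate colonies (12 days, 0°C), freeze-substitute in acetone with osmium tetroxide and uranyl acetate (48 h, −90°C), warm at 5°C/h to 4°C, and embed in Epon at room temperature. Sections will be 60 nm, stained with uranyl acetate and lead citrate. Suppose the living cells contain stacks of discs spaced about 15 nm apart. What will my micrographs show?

I picture a cell that has spent twelve days at 0°C. Its last chance to respond comes during loading, when a tiny sample on a warm carrier heats within seconds. A long wait could disturb a cold-dependent structure, but chilled tools and freezing within about a minute leave little opportunity. Then everything stops within milliseconds.

Could substitution or warming rearrange its contents into false stacks? At −90°C, acetone replaces water while the macromolecules are largely immobile, and the fixatives stabilise them as the temperature rises. Ice damage would give irregular networks, not evenly spaced discs, and here the stacks already exist. Shrinkage is more plausible, but roughly 5–15% would leave the repeat easily resolved.

Next the cell is sliced. A 60 nm section could hold four discs on top of one another, so tilted stacks will blur, but those cut edge-on will keep their pattern.

I therefore expect well-preserved cells with stacks appearing as groups of parallel dark lines, about 15 nm apart or slightly less. Oblique and face-on stacks will look like smudges or rounded patches, and many sections will miss them altogether. I would keep the protocol and measure spacing on the sharpest edge-on views.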